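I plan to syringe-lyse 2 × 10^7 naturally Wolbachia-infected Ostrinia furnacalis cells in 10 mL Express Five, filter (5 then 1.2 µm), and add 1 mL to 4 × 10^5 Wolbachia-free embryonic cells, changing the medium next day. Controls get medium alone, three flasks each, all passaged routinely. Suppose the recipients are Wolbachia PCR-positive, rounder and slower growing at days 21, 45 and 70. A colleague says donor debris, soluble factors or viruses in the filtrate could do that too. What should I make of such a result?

Let's sort what goes into the flask by whether it can multiply. We add lysate from about five donor cells per recipient, so debris and soluble factors could certainly cause early rounding and slow growth, and medium alone doesn't control for that. But we change the medium the next day and keep passaging. As a rough illustration, weekly 1:3 splits give a further 700-fold dilution by day 45 and 60,000-fold by day 70. An effect of inert material should fade, whereas ours persists. The same argument makes leftover donor DNA a poor explanation for a sustained, clear PCR signal.

Could surviving donor cells have taken over? They would have to escape lysis and pass a 1.2 µm filter, despite being roughly ten times that wide, so we can set that aside.

A virus is the strongest part of your colleague's objection, because it would pass both filters and could replicate. Insect cell lines do carry silent viruses. Here, though, one would have to be present in the donor, absent from the recipients, and cause a lasting, nonlethal change in them. That is possible, but we have no positive evidence for it, while we do have evidence of a persisting intracellular bacterium that draws on host resources.

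So we should read this as a stable Wolbachia infection that most likely causes the rounding and slower growth. Debris and soluble factors don't plausibly explain day 70, and a virus remains a less likely alternative. To confirm the cause, we can cure some recipients with tetracycline, treat uninfected controls in parallel, and compare them after several drug-free passages. Recovery as Wolbachia disappears would argue strongly against a virus, whereas persistence would send us looking for one. Measuring Wolbachia per host genome by qPCR, together with FISH, would show how heavily and widely the cells are infected.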